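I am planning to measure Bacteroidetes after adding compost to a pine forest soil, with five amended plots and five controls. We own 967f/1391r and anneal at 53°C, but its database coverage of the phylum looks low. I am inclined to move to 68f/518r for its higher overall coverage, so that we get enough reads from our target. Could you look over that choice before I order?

Hold the order. In forest soil at your annealing temperature, 967f/1391r gives Bacteroidetes more of the reads than qPCR supports, in spite of that low coverage. Moving to 68f/518r would cost you about half the richness and inflate Alphaproteobacteria. The stronger challenger is 341f/785r, which surpasses both on coverage, richness and agreement with qPCR.

Screen the candidates with unweighted mismatch counts alongside PrimerProspector scores, as each highlights different gaps. Then amplify replicate extracts from amended and control plots with every candidate.

The essential measurement is qPCR on those very extracts. Assay all bacteria, Bacteroidetes, the other abundant groups and any further predicted dropouts. Express each group as a fraction of total copies, and subtract that from its read fraction. Take positive differences as seriously as negative ones once they exceed the spread among replicates. If Bacteroidetes differ, run a defined mock community through sequencing and qPCR, and retire whichever primers misstate it.

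Order 341f/785r for this pilot, and commit to the pair with the best balance of qPCR agreement, richness at matched depth and low organelle content.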